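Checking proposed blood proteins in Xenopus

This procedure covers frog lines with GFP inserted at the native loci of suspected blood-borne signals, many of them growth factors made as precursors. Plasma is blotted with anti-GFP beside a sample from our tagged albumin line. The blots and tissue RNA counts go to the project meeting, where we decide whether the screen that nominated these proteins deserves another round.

Albumin is far more abundant than these candidates, and precursor cleavage may separate a growth factor from its tag. Albumin can therefore look excellent while half or more of real plasma proteins go undetected. That proportion is poorly established, so determine it here.

1. Add at least five known circulating proteins with equivalent tags, including scarce and cleaved ones of various sizes. Controls must face the candidates' obstacles.
2. Treat all samples alike, and require a reproducible, correctly sized band that untagged frogs lack and that exceeds leakage from an intracellular GFP line. This makes the rates comparable.
3. Compute s as controls detected over controls run, with a Wilson interval. Keep the failures, because 1 − s estimates how often you miss.
4. Bring the meeting both the confirmed count and N × s for your N candidates. Rough agreement fits a good screen, whereas a large deficit suggests false nominations or easier controls.
5. Leave blank candidates open whatever their RNA counts, because transcription cannot show whether a tag survives into plasma.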